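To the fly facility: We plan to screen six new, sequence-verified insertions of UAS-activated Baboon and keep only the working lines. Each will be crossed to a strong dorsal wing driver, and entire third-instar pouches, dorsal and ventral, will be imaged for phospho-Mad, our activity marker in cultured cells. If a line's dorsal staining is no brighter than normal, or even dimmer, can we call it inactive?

Failed staining would be most people's first concern, but the ventral gradient will vouch for each disc. What matters more is that your marker is already being produced by a pathway that shares parts with your transgene.

A newcomer that occupies a limited component can remove more output than it contributes. In one RNA polymerase assay, supplying another nucleotide erases a product it should extend, probably by edging a loosely seated primer out of the active site.

Here the contested component is Punt, and the potential loser is Thickveins, which makes the normal gradient. Meanwhile, dSmad2 blocks Baboon's direct phosphorylation of Mad in the pouch. Your rule could discard your strongest lines.

Working activated Baboon lowers phospho-Mad in this tissue, probably by diverting Punt. Please score loss of the central stripes separately from gain at the flanks, and keep the dim lines. Before rejecting any insertion, let us retest it with UAS-Punt, beside a Punt-only control. An active line should then give phospho-Mad throughout the driver's domain, which Punt alone does not. That would be consistent with titration, without proving it, and would identify a line to keep.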